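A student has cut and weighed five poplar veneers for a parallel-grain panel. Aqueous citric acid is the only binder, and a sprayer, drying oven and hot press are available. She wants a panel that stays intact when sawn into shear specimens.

1. Which surfaces should she spray?

She should spray only the tops of the lower four sheets, so that acid always meets untreated wood.

2. Why not cover both sides of every joint?

Two equally coated faces tend to delaminate severely. Whether placement or the doubled dose is responsible remains unsettled.

3. What settings should she start with?

Each sprayed face gets 134 g/m² of 50% solution and six hours of drying at 60 °C. Pressing at 180 °C follows, with 5 minutes at 1.5 MPa, 10 at 3.0, then 2.5 each at 1.5 and 0.5.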